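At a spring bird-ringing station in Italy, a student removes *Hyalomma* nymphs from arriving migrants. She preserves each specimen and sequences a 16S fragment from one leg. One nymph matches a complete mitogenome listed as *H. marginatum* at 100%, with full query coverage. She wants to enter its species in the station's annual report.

1. Most people would copy the top hit's name. Why is that insufficient?

Identity measures agreement between sequences and does not test the label. A complete mitogenome can be misnamed, and tightening the cutoff will never remove a perfect match.

2. What should she check before believing it?

She should list plausible species and synonyms, including African candidates such as *H. rufipes*, because an unrepresented species produces no competing hit. She needs several independently identified 16S references for each, sequencing vouchers where necessary. She should then align only the amplified region and build a bootstrapped maximum-likelihood tree to see whether the mitogenome and nymph cluster with verified *H. marginatum*.

3. Suppose both fall far from that cluster. What should she report?

She should set the reference aside and examine morphology and COI, naming the species only if these agree with the verified 16S references. Otherwise, she keeps the voucher and reports a provisional name. An outlier could be a real lineage, and hybrids or shared mitochondria would require nuclear markers.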